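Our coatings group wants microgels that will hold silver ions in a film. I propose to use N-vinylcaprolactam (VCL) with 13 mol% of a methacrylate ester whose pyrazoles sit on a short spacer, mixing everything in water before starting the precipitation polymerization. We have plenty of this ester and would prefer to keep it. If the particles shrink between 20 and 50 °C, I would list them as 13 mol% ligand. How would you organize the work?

Measure composition before listing it. Short-spacer pyrazole methacrylamides reach up to about twice their feed in batch VCL microgels, and partly enriched particles still shrink. Whether esters like yours do likewise is not established, but if so, your specification would understate the ligand.

Dialyze, dry and weigh a sample, then collect its proton NMR spectrum in deuterated chloroform with s moles of benzyl benzoate. An isolated ligand peak gives n = s × (I/H)/(I_standard/H_standard), with I the integral and H the proton count. For m grams of sample and ligand monomer molar mass M, VCL amounts to v = (m − nM)/139.2, ignoring crosslinker.

Keep the recipe if n/(n + v) is near 0.13. If it is higher, first try adding the ester 3 minutes after initiation.

"Can I count on that delay to fix it?"

No. It is borrowed from the methacrylamides, where it removes only part of the excess and makes larger particles. Measure the new product, and if it still misses your specification, move to BPMA-L, the long-spacer methacrylate that matches a 5–15 mol% feed with VCL.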